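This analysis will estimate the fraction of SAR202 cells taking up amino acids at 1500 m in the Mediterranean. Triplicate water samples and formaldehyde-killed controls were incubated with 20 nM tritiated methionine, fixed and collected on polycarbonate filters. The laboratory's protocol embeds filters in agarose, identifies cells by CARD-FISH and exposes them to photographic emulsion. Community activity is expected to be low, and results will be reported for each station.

Embedding will come first, as usual. That order causes trouble when faint cells are detected by clicking a fluorescent azide onto incorporated homopropargylglycine, because agarose raises the dye background. Such work calls for picolyl azide on unembedded filters. Here the tracer is radioactive and uptake is read as silver grains, so there is neither click dye to retain nor a click reaction to improve. We will embed, permeabilise, hybridise, expose and develop, then report 100 × grain-associated probe-positive cells / all probe-positive cells, using the killed controls to assess background grains.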